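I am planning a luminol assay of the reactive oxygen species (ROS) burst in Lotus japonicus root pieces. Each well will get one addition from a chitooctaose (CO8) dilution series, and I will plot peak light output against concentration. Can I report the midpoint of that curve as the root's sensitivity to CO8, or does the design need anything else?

**Best answer:** Report it as a midpoint for the starting dose. Medicago truncatula lateral roots remove about half of the applied CO8 within 10 minutes. That rate may not hold for Lotus, so follow your solution roughly by MALDI-TOF mass spectrometry of timed samples. If CO8 stays steady, run your plan unchanged.

If it falls, try the chitinase inhibitor acetazolamide at 1 mM, for 30 minutes beforehand and throughout exposure. Run 0.1% DMSO controls, with solvent matched everywhere. In Medicago, the drug slows the loss in lateral roots and strengthens the burst of primary root segments given 1 µM CO8, although it might also sensitise roots directly.

Before fitting curves, test clear but submaximal doses of CO8 and the non-chitin elicitor flg22, plus blanks and tissue-free peroxide wells. Run each with and without the drug at matched pH. If the flg22 or peroxide signal changes, do not estimate sensitivity with it. If nothing changes, leave it out. If only the CO8 response rises, preservation is the likelier explanation, and you should report both curves side by side.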